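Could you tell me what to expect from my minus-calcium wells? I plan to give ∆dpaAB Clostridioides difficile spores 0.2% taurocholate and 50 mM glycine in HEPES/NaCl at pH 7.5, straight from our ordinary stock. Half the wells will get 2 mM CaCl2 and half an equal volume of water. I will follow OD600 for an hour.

Calcium leaking from the spores is no concern, since yours lack calcium dipicolinate. Your design does resemble those in which removing one function quietly disables another and inflates the first one's importance. A mutation that separates the regulator YAP from one partner, for instance, also weakens its hold on a second.

For that to happen here, you would have to strip out the low-micromolar calcium that germination appears to need, probably as a cofactor. Chelation can do so, making the co-germinant signal look essential. Adding water to ordinary buffer leaves that trace available.

Run the comparison as planned. Expect roughly a 10–15% fall without added calcium and faster germination with it, and read the difference as calcium's co-germinant contribution.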